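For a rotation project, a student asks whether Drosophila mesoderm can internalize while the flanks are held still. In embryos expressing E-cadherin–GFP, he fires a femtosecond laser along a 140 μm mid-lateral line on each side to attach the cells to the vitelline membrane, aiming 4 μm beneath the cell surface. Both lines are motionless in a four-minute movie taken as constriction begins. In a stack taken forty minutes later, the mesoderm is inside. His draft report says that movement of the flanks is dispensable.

**1. Do these images support his conclusion?**

They do not. Spots placed 2–5 μm into the tissue give a temporary hold, after which cells detach and move more normally. His lines probably let go between recordings, and freeing even one flank can permit delayed invagination. The short movie offers no reassurance, because untreated flanks barely move that early either.

**2. Which change matters most when he repeats the experiment?**

He should raise the focus to the boundary between the epithelium and the vitelline membrane, and follow that curved boundary along each line. Anchors made there last through invagination, presumably because the laser fuses the two surfaces. With both sides held, he should expect apical constriction without internalization between the lines.

**3. How will he know that the new lines held?**

He should film continuously and inspect a kymograph across each line, counting it as fixed only until ventral movement resumes. Every embryo needs this check, since the depth guidance has no measured failure rate and pulled tissue can also tear away.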